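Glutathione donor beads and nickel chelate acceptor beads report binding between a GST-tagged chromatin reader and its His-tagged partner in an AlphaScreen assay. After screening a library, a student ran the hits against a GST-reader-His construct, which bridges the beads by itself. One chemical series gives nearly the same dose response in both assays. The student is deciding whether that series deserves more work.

Start from what produces the light. Counts depend on how many bead pairs are bridged and how efficiently each pair emits.

In the primary assay, a compound can lower counts by disturbing bead chemistry, tag capture, the reader or the partner. The dual-tagged construct removes only the last possibility. A reader ligand might still change how the fusion proteins associate and bridge beads, particularly as GST dimerises. This mechanism is unproven, but one binding event could give both curves, so matching potencies cannot justify rejection.

It follows that the deciding control must retain the beads and tags while losing the reader. Keep the series and titrate it against His-tagged GST, using the same beads, buffer and protein concentration as for the dual-tagged reader. Calculate percent inhibition as 100 × (vehicle counts − compound counts) / (vehicle counts − background counts).

Inhibition at doses comparable to the primary assay means rejection. A flat curve makes the compounds candidate reader binders. Since aggregation or denaturation could give that pattern too, next measure binding to GST-free reader by SPR or thermophoresis.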